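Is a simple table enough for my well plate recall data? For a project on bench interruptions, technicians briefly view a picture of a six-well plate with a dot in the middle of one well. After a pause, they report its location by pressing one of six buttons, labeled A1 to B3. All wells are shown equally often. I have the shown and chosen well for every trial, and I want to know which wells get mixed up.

Sorting answers into preset locations is the usual approach, and it can undercount memory's attracting regions when people may click anywhere in an image. That problem calls for relaying responses through successive viewers and mapping the resulting density. Your technicians choose among six buttons for six wells, so your categories already cover every possible answer. Go ahead with a six-by-six table, with shown wells as rows and chosen wells as columns. Divide each row by its total, and read the mix-up rates from the cells off the diagonal.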